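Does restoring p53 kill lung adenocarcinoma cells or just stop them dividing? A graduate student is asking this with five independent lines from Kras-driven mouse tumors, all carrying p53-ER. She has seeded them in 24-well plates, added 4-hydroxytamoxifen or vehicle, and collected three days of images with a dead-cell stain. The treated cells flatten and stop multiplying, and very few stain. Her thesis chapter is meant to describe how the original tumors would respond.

A dead-cell count records what p53 does under the particular conditions of the culture. Write the dead fraction as f = dead / (live + dead), and the effect of restoration as Δ = f(treated) − f(vehicle). Her plates supply Δ on plastic, whereas her chapter concerns Δ in a tumor.

Subtracting vehicle removes background death, but it cannot recover killing that the culture never permitted. Lines of this kind can arrest without dying on plastic, yet both arrest and undergo apoptosis in Matrigel, as tumors can. A Δ near zero in her plates therefore leaves the question open.

It follows that she should measure Δ chiefly in 3D, with matched monolayers. She should grow embedded colonies for 48 hours, then supply 100 nM 4-hydroxytamoxifen or vehicle daily, including fusion-free controls. After 72 hours, she should count live and dead cells in undisturbed gels, and assay parallel wells for cleaved caspase-3 and EdU. A positive Δ with increased caspase staining, beyond colony centers alone, indicates apoptosis.

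Not every laboratory sees this difference, and agreement with tumors is qualitative, so she should verify it with TUNEL on tumor sections.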